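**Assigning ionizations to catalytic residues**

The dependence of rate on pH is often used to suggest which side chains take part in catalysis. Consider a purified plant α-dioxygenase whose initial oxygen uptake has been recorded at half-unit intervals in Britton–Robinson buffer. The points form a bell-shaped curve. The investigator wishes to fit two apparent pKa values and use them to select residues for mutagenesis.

The fit must wait, because this buffer contains phosphate, which can suppress α-dioxygenases. Inhibition may vary with protonation, so even normalized data can yield pKa values that reflect the buffer. Repeat the measurements in separate 0.1 M buffers: acetate at pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10. Avoid PIPES, HEPES and MOPS, which may also inhibit. Since few homologues are characterized, compare the buffers, including the original mixture, at identical pH. Fit only those transitions that persist in a second buffer.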